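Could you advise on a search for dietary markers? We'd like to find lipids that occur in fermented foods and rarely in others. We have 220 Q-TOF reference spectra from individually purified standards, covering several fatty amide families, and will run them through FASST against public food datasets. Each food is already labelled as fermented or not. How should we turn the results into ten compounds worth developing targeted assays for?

People usually ask first whether the references are what they claim to be, but your purified standards take care of that.

I'd think more about how the search gets through so much data. It compares a simplified stand-in for each spectrum. Resemblance between stand-ins can be much stronger than between the originals, probably because simplification removes the signals that contradict it.

Members of a fatty amide family often share a few dominant fragments, and foods contain plenty of other lipids that may supply similar ones. In such libraries, upwards of 90% of reported hits can fall short on the full spectra, though you'll have to measure your own loss. Poor matches in cheese could promote a useless marker, while poor matches in milk could make a good one look unspecific.

Use the FASST score only to collect candidates, and rescore the whole collection before counting any foods. Get each original spectrum from its universal spectrum identifier, and exclude those you can't obtain. Pair peaks one-to-one within 0.02 Da and recalculate the cosine, making sure unpaired peaks still contribute to the denominator. Begin with a cutoff of 0.7 and three matched ions, and tune these on borderline mirror plots. Note how much each query loses. Then bring in the fermentation labels, and choose your ten by the proportion of samples with surviving matches in each group. Before developing assays, confirm those ten in food extracts run alongside your standards, looking for retention times within 0.1 minutes.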